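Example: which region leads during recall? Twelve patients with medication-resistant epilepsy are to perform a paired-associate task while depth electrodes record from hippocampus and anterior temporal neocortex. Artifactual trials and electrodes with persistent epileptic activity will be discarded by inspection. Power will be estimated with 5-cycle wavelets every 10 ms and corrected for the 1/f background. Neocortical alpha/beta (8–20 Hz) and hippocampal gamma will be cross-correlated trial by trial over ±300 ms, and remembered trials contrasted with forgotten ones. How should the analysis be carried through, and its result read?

Find the lag at which hippocampal gamma best predicts a fall in neocortical alpha/beta, and test whether that relationship is stronger for remembered pairs. If gamma rises first, the hippocampus leads, as expected if it completes the memory and prompts cortical reinstatement. If alpha/beta falls first, the neocortex leads.

The correlation of interest is negative because engaged cortex loses alpha/beta power while an engaged hippocampus gains gamma. Define positive lags as hippocampus first, cross-correlate the two power series within each retrieval trial, and Fisher-transform the coefficients. Average over trials and electrode pairs to obtain one remembered and one forgotten curve per patient. Test their difference across the twelve patients with a permutation test corrected across lags, then compare positive with negative lags directly to establish direction.

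Could travelling epileptic discharges imitate this pattern? To do so, they would have to escape inspection, survive the background correction and produce opposite power changes in the two bands. Affected trials and persistently active electrodes are removed, and the 1/f correction reduces broadband shifts. Any remaining spikes would mainly raise power at both sites, giving a positive correlation. They are therefore an unlikely source of a negative trough in the remembered curve itself, which should be plotted alongside the contrast.

Read the lag as approximate. Five cycles last 250 ms at 20 Hz and 625 ms at 8 Hz, so the curves will be broad despite the 10 ms steps. The wavelets are symmetric, however, and do not themselves introduce a delay.

A trough at positive lags that is reliably deeper for remembered trials means that hippocampal gamma precedes neocortical desynchronization during successful recall. A trough centred on zero indicates coupling without a resolvable leader. A consistent lead supports information flow in that direction, although timing alone does not prove that one region drives the other.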